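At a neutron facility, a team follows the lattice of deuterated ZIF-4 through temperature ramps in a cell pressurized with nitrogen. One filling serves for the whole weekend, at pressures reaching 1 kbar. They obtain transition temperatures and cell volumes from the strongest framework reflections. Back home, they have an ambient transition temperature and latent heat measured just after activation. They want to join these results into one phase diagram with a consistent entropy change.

Remeasure the ambient transition and phase fractions of the powder from the cell before joining any data. Gas entering the pores can remake the sample within hours, far below published amorphization or recrystallization thresholds, whichever instrument is watching. Expect a shift of tens of kelvin and much inactive material, including a dense polymorph.

To derive the correction, divide the sample into dense material, framework that never switches, and active framework. Their mass fractions sum to one, so

f = 1 − w(dense) − w(untransformed).

Reflections that jump at the transition come from active crystals. Equality of the two phases' Gibbs energies gives dT/dp = Δv/ΔS(active), with Δv the volume change per unit mass. A calorimeter averages over all the powder, so ΔS(total) = fΔS(active). Therefore

dT/dp = fΔv/ΔS(total).

This holds only when every term describes the same material, which rules out the original latent heat. Obtain the terms as follows.

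1. Establish a baseline with calorimetry and diffraction on unexposed powder. Check particle size, since coarse crystals may never switch.
2. Expose fresh portions for increasing times until their ambient scans level off. Set aside beam data collected before that time.
3. Once the facility releases the sample, scan it widely for a faint peak, and refine full diffraction patterns on either side to obtain f.
4. Report ΔS(total) and ΔS(total)/f, marking the latter as a lower bound if inactive material escapes quantification.
5. Plot the recovered ambient point, but fit only pressurized points, since some gas probably leaves on decompression.
6. Test the slope against the equation. If pressure calorimetry is available, compare isobaric heats with isothermal sweeps too.
7. Recheck before reuse. Falling heat with a steady slope suggests that f is shrinking.

The role of retained gas is inferred, and the timed exposures must establish the size of the effect for this batch. A diagram of the empty framework requires fresh powder in a non-penetrating medium.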